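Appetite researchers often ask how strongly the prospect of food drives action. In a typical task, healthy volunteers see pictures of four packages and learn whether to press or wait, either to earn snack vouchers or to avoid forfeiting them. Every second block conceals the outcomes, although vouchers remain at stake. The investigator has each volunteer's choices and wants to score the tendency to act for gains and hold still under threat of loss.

Concealed blocks look like a neutral readout, but expect them to raise this Pavlovian bias, perhaps by 40%, even as overall accuracy improves. The reason is that pressing drops mainly for loss cues.

Score each block type separately, using accuracies:

Bias = (press-to-earn − press-to-avoid) + (wait-to-avoid − wait-to-earn).

Then examine how all four terms changed. A higher score need not reflect stronger food motivation, since volunteers may feel less in control or simply grow cautious. Evidence for the increase is limited, so check its size against your own visible-outcome blocks.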